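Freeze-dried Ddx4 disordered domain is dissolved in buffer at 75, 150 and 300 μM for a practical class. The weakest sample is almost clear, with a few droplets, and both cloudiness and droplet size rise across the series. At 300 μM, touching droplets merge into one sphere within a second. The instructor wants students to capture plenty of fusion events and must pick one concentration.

Turbidity reflects droplet size as well as number, so it can mislead when growth stalls.

**When does adding protein hinder fusion?** It can do so when a sticky domain, dissolved directly at high concentration, arrests as tiny, nonmerging droplets. Dilution may then enlarge them.

**Is that happening here?** No. Droplets merge within a second at the highest concentration, so their growth has not stalled.

**Which sample should the class use?** Use 300 μM, where more dense phase provides more encounters. The almost clear sample can reasonably be read as closest to saturation.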